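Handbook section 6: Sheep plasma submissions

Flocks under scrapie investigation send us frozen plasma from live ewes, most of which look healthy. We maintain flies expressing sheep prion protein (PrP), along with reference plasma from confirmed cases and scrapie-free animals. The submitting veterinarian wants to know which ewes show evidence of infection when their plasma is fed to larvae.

Most people would first run RT-QuIC on the fly heads, as they would after feeding brain. That risks clearing infected ewes, because blood from prion-infected animals can impair PrP flies without generating detectable seeding.

1. Run submissions, buffer and both reference plasmas in PrP flies and non-PrP flies sharing their driver. The second genotype exposes ordinary toxicity.
2. Match anticoagulant and storage, so that handling cannot mimic infection.
3. Give third-instar larvae 250 microlitres of 1:100 plasma in buffered saline on their food. Transfer adults to clean food at 25 °C to end exposure.
4. Repeatedly measure climbing in three vials of 15 age-matched, mated females, because the signal is the rate of decline. Log deaths three times weekly as supporting evidence.
5. Fit each vial's slope. Report a presumptive positive when decline significantly outpaces the scrapie-free control in PrP flies alone, whatever their RT-QuIC result.
6. Confirm independently in material from the ewe, since the evidence rests on few donors and field accuracy is unknown.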